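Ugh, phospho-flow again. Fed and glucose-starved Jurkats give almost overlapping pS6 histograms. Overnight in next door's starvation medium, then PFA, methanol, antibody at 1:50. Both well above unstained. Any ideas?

My first suspect is glucose in the borrowed medium. Ordinary FBS at 10% adds roughly 0.5 mM, and "starvation medium" might mean serum-free with full glucose, so ask for the recipe. Check it for galactose too, which may support enough respiration to keep AMPK off and pS6 high.

1. The cells may not be starved. Wash twice and use glucose-free RPMI with glutamine, 10% dialysed FBS and no substitute sugar, adding 11 mM glucose back for the fed control. Try 2, 6 and 16 hours.
2. The signal may be mostly background, which unstained cells won't reveal. Titrate from 1:50 to 1:800, wash the methanol out thoroughly and stain in PBS with 1% BSA.
3. The fed cells may have run down overnight. Keep them below a million per ml and refresh their medium two hours before fixing.

The quickest way to separate these is to give fed cells 100 nM rapamycin for an hour or two. If pS6 drops well below both samples, the stain works and the starvation is at fault. If it doesn't, blot the same conditions: a clear drop there implicates staining, while a weak fed band implicates the culture.

Fix directly in the medium with 2 to 4% PFA, since washing live cells lets signalling drift, and gate out dying cells with cleaved PARP. If your antibody recognises Ser235/236, consider Ser240/244, which tracks mTORC1 more closely because RSK also phosphorylates the former pair.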